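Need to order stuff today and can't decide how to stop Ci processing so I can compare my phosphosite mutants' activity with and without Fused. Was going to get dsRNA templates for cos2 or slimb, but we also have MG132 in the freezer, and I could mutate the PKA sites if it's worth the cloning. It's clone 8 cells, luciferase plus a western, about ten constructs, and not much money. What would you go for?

I'd order slimb dsRNA templates. One cheap reagent covers all ten constructs and leaves Cos2 in place, whereas cos2 knockdown also disturbs Fused. In wing discs lacking Cos2, Fused can even inhibit Ci phosphosite mutants that it otherwise activates, though this may not hold in cells. Skip MG132, which stresses cells and distorts luciferase readings.

Get T7 primers for two nonoverlapping 300 to 500 bp slimb regions and a GFP control. Clone 8 cells also make their own Ci, so add a ci UTR target absent from your constructs. Cotransfect the dsRNA, since soaking works poorly in this line, normalize to Renilla and harvest after three to four days.

Pilot with wild-type Ci, checking that Ci-75 falls (an N-terminal tag will show it) and Fused still boosts luciferase. PKA site mutations are worth cloning if knockdown is incomplete, or to confirm your best two or three mutants.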